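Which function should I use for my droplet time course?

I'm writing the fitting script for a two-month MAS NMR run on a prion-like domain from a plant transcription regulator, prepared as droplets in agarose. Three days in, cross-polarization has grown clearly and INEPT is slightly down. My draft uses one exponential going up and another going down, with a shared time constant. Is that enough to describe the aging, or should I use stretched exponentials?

Uncouple the two curves and remove the requirement that INEPT goes down. Stretching the exponential still forces a decay, and your small dip could turn into a sustained rise with sharper peaks, even once cross-polarization is flat. The likely reason is that the leftover liquid protein tumbles faster, so more magnetization survives transfer. No solid has to melt.

Fit independent lines to the first two days, with a free cross-polarization intercept because solid can show up within hours. Plot later points without imposing a shape, with roughly 10% uncertainty between sessions, and finish the full two months.

Have the script report linewidths too. Measure proton and carbon T2 each session and compute area × exp(tH/T2H + tC/T2C), with tH and tC being the total transfer delays on each nucleus. That approximately tracks how much protein is mobile.

Not every lab sees this rise, so test for it in your sample. If it appears, confirm that spare aged samples still contain droplets, and check their supernatants by gel for fragments or extra intact protein.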